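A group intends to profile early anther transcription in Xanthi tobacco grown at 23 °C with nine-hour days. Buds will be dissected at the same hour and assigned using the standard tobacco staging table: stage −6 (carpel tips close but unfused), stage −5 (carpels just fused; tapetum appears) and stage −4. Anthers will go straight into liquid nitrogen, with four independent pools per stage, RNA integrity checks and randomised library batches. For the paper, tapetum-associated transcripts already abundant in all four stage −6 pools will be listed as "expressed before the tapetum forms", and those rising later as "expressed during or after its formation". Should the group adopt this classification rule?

The phrase "before the tapetum forms" is a claim about cell layers inside the anther, while your buds will be assigned by the appearance of the carpels. The staging table links the two, but that link was established in particular plants under particular conditions. Carpel fusion and tapetum formation occur in different organs, and their relative timing need not be identical in Xanthi at 23 °C with nine-hour days.

For a general early time course, a slight offset would hardly matter. Your rule, however, puts the boundary between adjacent stages, exactly where the tapetum is supposed to appear. If it forms even one stage earlier in your plants, stage −6 anthers will already contain it, and ordinary tapetal transcripts will be reported as preceding the tissue that makes them. I don't know that such a shift occurs, but abundant tapetum-associated RNA at −6 is just what either explanation predicts, so the expression data cannot settle it.

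Requiring all four pools to agree helps against an occasional misassigned bud, but a systematic offset would affect all four alike. Fixed dissection times, immediate freezing, integrity checks and randomised libraries take care of daily rhythms, degradation and batch effects. They don't show which cell layers were present, and that evidence is lost once the anthers are ground.

I would hold off adopting the rule until you have sectioned anthers from several buds at each of the three stages, taken from different plants under these conditions and staged exactly as for RNA. Do this before the main collection, including buds at the advanced end of −6. If the tapetum is consistently absent at −6 and present at −5, use the rule as written. If it appears earlier, later or inconsistently, redefine the collection stages from the sections, taking younger buds if necessary, and reserve "before the tapetum forms" for a stage in which you have seen that it is absent.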